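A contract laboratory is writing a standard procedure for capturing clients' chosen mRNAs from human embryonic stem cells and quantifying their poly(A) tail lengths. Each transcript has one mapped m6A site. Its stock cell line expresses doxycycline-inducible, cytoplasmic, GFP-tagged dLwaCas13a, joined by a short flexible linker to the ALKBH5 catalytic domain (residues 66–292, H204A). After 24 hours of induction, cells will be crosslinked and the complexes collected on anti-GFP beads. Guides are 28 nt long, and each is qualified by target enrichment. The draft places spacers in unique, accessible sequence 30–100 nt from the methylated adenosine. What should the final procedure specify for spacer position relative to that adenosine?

A capture reagent sits inside these cells for a whole day before crosslinking, so we need to ask whether it could change the tails we want to measure. There is a route by which it might. Proteins that read m6A can recruit the enzymes that shorten poly(A), so removing or hiding a transcript's only mark could alter its tail. Checking enrichment would not reveal this.

The ALKBH5 domain deserves the first look, because its normal job is to remove that mark, and tethering an active copy nearby would be a poor design. However, histidine 204 is one of the residues that hold the catalytic iron. Replacing it with alanine disables the enzyme, so there is no demethylation zone for the guides to avoid.

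An inactive enzyme can still get in the way. Could this one sit on the adenosine and exclude readers? Tethering raises its local concentration, but the isolated domain binds RNA weakly and has a damaged active site, so lasting occupation seems unlikely. The Cas13 protein binds much more firmly, but it covers mainly its 28 nt target and a little on either side. A gap of 30 nt should leave room for a reader, which needs only a few nucleotides.

The remaining parts give no reason to move the guide. Dead Cas13a does not cut the transcript, and GFP simply provides the handle. Keeping the fusion in the cytoplasm largely separates it from methylation, which happens in the nucleus. Doxycycline exposure is the same wherever the spacer lies, and crosslinking comes after the tails have been shaped.

Keep the draft specification: place each 28 nt spacer in unique, accessible sequence, with its nearest edge 30–100 nt from the methylated adenosine, and qualify it by target enrichment. I am fairly confident that this inactive fusion needs no greater separation.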